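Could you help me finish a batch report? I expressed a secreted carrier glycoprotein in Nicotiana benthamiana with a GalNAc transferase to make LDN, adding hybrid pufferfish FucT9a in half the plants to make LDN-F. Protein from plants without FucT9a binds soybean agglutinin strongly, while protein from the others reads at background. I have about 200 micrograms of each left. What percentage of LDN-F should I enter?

A blank lectin signal arises when fucose masks LDN, but also when antennae lack GalNAc. In plants, hybrid FucT9a gives limited LDN-F alongside substantial fucosylated terminal GlcNAc, so your reading cannot supply a percentage. Use the remaining protein as follows.

1. Blot both batches with anti-LDN-F. Faint staining of the FucT9a batch would point to side products.
2. Release the glycans with PNGase A and label them with anthranilic acid.
3. Record negative-mode mass spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. Fucosylated antennae survive, and the control's antennae should disappear completely.
4. Distinguish the survivors by the 203 Da of GalNAc. On a core with xylose and fucose, single LDN-F lies at m/z 1860 and fucosylated GlcNAc at 1657.
5. Divide each product's intensity by total glycan intensity after digestion, and check agreement with the blot.

Enter the two shares separately as semiquantitative estimates. If you need more LDN-F, try Schistosoma mansoni FucTD or FucTE, which also suppress lectin binding but give mostly LDN-F without detectable side product. That expectation rests on one carrier and host, so measure your new batch too.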